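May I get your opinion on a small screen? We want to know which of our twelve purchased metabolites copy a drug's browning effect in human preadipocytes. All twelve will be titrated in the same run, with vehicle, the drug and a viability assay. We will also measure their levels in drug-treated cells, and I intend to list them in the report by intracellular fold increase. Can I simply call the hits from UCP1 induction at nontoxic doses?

A hasty review would wrongly conclude that your fold-increase list could cost you a mimic. That danger arises when cellular levels decide what gets tested, because in human preadipocytes a metabolite can fall inside, rise faintly in the medium, and still cause browning when added.

You are adding all twelve regardless of their levels. Whether any is secreted, leaked or retained, it gets the same direct test, and your sorting affects only the report's layout. Run the screen as planned and call hits from UCP1 induction over vehicle at nontoxic doses.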